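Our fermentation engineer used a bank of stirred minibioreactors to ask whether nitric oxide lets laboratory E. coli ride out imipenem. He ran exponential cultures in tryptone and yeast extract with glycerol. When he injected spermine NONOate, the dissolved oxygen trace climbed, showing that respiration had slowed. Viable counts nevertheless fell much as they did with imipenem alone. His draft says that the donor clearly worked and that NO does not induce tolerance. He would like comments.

The oxygen trace cannot carry that conclusion. Killing probably depends on the proton motive force, and cells in a rich feed appear able to maintain it by fermentation or with other electron acceptors while their oxidases are inhibited. The most useful change is to the feed, with the injection left as it is.

1. Run the present broth beside minimal salts containing 0.4% glucose. Grow each inoculum in its test medium, and treat during exponential growth at matched density and aeration. Stationary cells may hardly die at all.

2. For each feed, assign vessels to no addition, donor, imipenem, and donor plus imipenem. Follow growth throughout.

3. Add runs with the uncoupler CCCP, alone and with imipenem. About 50 µM should protect even in rich broth. Reduce CCCP or donor if either kills by itself.

4. Plate before and after treatment. Compute S = final CFU / initial CFU, then protection = log10(S for the combination / S for imipenem). The antibiotic must kill well in both feeds for the comparison to mean anything.

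5. Withdraw cells about 15 minutes after the donor goes in. Read them with 1 µM DiSC3(5) in buffer containing amino acids for the rich feed or glucose for the minimal one. Fluorescence rises with depolarization. Judge how far each sample moves from its untreated reference toward a depolarized one, because a partial shift may bring little protection.

6. If both the shift and the protection are greater in glucose, report medium-dependent tolerance. If CCCP alone gives protection, look into donor dose, decay and NO detoxification. If cells die despite strong, sustained depolarization, this explanation is doubtful here.

The explanation rests on limited replication, and the dye sees only the electrical component of the force. Growth arrest or unequal NO exposure could also contribute, particularly in sparged vessels. Whatever he finds, his conclusion should name the feed.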